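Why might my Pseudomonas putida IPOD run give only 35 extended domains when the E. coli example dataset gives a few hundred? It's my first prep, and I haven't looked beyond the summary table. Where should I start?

My first bet is weak or noisy enrichment, which breaks long domains into pieces too short to be called. The count alone can't establish that, so start by loading the IPOD, input and corrected tracks into IGV, and inspect a few AT-rich islands or prophages, where you'd expect broad occupancy.

If those regions look flat or ragged, check mapped depth, duplication and replicate agreement, if you have replicates. Too few reads from a complex library calls for more sequencing. Good depth with IPOD resembling input points to the prep, so repeat with fresh formaldehyde, consistent crosslinking and careful interphase washes, minimizing aqueous carryover. Before sequencing again, check enrichment by qPCR of an island against a low-occupancy region.

If you see clear plateaus that weren't called, suspect the analysis. Confirm the reference strain and sample assignments, especially if signal vanishes after polymerase subtraction. Then relax the score cutoff and minimum length slightly. Calls that fill out those plateaus suggest the E. coli settings were too strict.

If the islands form broad troughs, they may still be bound. Some silencer-DNA complexes are depleted from the interphase, though I don't know whether P. putida's are. Check that the troughs exist before polymerase subtraction, with good input coverage and little polymerase, then call them separately on scores multiplied by -1.

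If the tracks are clean and the 35 domains cover the expected islands, the difference may be real. Compare the fraction of the genome covered, since a few long domains can equal many short ones, and confirm with an independent prep.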